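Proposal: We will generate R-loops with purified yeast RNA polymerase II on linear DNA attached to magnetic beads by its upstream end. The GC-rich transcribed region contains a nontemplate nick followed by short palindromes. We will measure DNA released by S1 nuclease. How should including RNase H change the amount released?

Review: This treatment takes away a bound competitor after the strand it replaced has been free to rearrange. If that strand is now engaged elsewhere, the vacated site stays open. Here the palindromic flap could fold while RNA occupies the template, so RNase H might increase release, which you could misread as nuclease contamination.

With phage polymerase, strands displaced from a nick often self-pair, probably as hairpins, and RNA removal exposes a template gap to S1. Whether polymerase II gives the same outcome needs checking. Add both enzymes together, using an S1 dose that releases little nicked, untranscribed DNA, and include unnicked and single-enzyme controls. Run both fractions on a gel. Gap cleavage should leave a discrete fragment ending at the nick on the beads, and put a downstream smear in the supernatant.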